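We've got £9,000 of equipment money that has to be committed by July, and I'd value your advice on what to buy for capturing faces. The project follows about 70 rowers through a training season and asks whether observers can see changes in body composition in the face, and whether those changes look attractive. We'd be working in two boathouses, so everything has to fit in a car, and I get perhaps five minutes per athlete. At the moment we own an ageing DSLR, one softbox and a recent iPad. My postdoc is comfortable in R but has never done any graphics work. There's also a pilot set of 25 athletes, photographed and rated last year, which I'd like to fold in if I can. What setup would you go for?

I'd buy a standardised 2D photography kit. It fits five-minute slots, suits your postdoc's skills and gives you the best chance of using the pilot. Seasonal changes will be subtle, so consistency matters most. Roughly, I'd allow:

- £2,000 for a mirrorless camera and an 85 to 100 mm equivalent prime lens.
- £1,500 for two battery strobes, softboxes and stands.
- £1,000 for a tripod, stool, grey backdrop, colour chart, blackout screen and cases.
- £1,000 for a tethering laptop and backup drives.
- The remainder for body composition equipment, if that isn't covered. Skinfolds by one trained measurer or portable ultrasound are less sensitive to hydration than bioimpedance.

Shoot RAW from two metres at eye level, around f/8, ISO 100 and 1/160 s, with fixed manual flash power. A frame without flash should be nearly black, confirming that daylight isn't contributing. Mark all positions on a roll-up mat so both boathouses match. Take three neutral frontal shots with hair back, plus a three-quarter view and a profile.

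Photograph before training at the same time of day, and ask for consistent shaving. Rowers will tan, so test shape-only versions alongside the natural photographs. Your postdoc can handle alignment and transforms in webmorphR.

A handheld 3D camera such as a Vectra is better if you need facial volume measurements, but it may exceed your budget and adds mesh processing, so get a quote and demonstration well before July. If your iPad has Face ID, it can provide cheap exploratory scans, though these may miss small changes. Observers may prefer heavier male faces in two-view 3D than in frontal photographs, so keep the pilot's format and views for attractiveness ratings unless you've compared both with the same raters.

Use the pilot for planning sample sizes, and pool it only after photographing 10 to 15 people with both setups and having those images rated alongside it. With one photograph per athlete, it can only inform differences between people. Before the season, also shoot a few volunteers on consecutive days to learn how much faces vary without any change in body composition.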